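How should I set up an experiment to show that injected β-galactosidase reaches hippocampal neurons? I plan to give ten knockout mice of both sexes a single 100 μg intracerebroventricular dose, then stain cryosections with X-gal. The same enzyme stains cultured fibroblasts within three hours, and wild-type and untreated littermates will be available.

Your only timing information comes from a much simpler system than the one you'll score. Deadlines taken from quick cases make slow ones look incapable. In antibiotic disk tests, for instance, a zone that is clear overnight can contain colonies by 40 hours. If your fibroblasts persuade you that a day is plenty, you'll see stain mostly around vessels and wrongly conclude that neurons were never going to get any.

At this dose, hippocampal neurons turn positive only at about 48 hours, though the evidence is sparse. Collect six mice then, and four at 72 to 96 hours in case yours are slower. Assess the neuronal layers apart from vessels, against both kinds of littermate. If staining is only vascular, sample later before raising the dose.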